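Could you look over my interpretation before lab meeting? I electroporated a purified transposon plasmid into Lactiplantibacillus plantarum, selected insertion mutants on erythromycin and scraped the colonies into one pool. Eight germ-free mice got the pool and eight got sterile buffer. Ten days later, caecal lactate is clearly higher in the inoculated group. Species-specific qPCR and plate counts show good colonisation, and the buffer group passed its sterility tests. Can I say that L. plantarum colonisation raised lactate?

Yes, that is the natural reading. A pooled library can bring a second species into germ-free mice when it is made by conjugation, because the live E. coli donor may survive selection and be harvested with the mutants. You introduced purified DNA by electroporation, so there were no donor cells to survive. That remains true even if the plasmid was originally prepared from E. coli.

Go ahead with the ordinary analysis. Express lactate per gram of caecal contents, using the same wet or dry basis throughout. Plot each mouse, then estimate the difference between groups with a confidence interval, accounting for shared cages. Report the L. plantarum loads alongside your routine sterility results. You need no extra counterselection or donor assay.

For the meeting, say that colonisation with the L. plantarum mutant pool increased caecal lactate relative to germ-free controls, and put the electroporation on your methods slide. The comparison describes the pool as a whole, so claims about particular genes would need experiments with individual mutants.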